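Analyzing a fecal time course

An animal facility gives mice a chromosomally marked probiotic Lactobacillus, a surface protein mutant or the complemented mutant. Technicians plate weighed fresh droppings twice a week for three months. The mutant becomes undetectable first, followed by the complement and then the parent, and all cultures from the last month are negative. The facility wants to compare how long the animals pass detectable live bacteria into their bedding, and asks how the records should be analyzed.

Use the fecal series as it stands, and compare the duration of detectable shedding. Convert counts to CFU/g by multiplying colonies by the dilution factor and suspension volume, then dividing by the product of plated volume and sample mass. The same calculation with one colony gives the detection limit. For each mouse, identify the last positive sample and the first of the unbroken negatives that follow. Detectable shedding, as observed on this schedule, ended between those dates. Summarize these times by strain and plot the fraction of mice positive at each sampling.

Negative droppings require more care when they are used to claim that colonization has ended. Bacteria can remain in the intestine through weeks of negative cultures, so questions about final carriage call for plating individual gut segments at necropsy. Here the question concerns what reaches the bedding, which droppings measure directly. Necropsy is therefore unnecessary.

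The report should give the sampling interval and detection limit, and describe the complement's intermediate duration, if consistent across animals, as partial restoration of shedding.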